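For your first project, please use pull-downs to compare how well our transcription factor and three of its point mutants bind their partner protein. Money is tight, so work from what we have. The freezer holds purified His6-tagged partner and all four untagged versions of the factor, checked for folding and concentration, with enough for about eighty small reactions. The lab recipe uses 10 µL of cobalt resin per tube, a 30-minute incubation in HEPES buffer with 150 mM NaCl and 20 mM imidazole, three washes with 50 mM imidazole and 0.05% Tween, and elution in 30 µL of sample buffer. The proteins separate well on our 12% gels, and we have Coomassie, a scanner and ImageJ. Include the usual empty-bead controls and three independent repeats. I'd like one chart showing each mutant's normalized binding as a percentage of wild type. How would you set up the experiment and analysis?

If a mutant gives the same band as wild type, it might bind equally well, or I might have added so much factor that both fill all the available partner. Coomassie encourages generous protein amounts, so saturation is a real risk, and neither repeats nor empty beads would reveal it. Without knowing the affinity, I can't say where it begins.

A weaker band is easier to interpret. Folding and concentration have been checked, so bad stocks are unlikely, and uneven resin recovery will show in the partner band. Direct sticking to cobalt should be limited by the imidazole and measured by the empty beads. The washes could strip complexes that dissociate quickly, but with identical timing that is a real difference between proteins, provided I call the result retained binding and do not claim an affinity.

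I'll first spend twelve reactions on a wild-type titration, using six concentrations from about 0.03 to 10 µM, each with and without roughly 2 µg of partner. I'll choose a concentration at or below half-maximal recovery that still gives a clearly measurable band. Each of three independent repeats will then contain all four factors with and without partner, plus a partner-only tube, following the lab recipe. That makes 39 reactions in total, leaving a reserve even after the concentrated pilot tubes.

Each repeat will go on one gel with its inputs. Before choosing a denominator, I need to ask whether the mutation could change it too. The partner I add is fixed, but the partner I recover has survived three imidazole washes, and bound factor could conceivably alter its tag exposure or oligomeric state. That is only a possibility. Still, if binding helped the partner stay on the resin, dividing by its band would cancel part of the very difference I am looking for and understate the defects.

I'll therefore compare factor recovered from equal partner inputs. Using unsaturated scans and equal fractions of each eluate, I'll subtract the matching empty-bead signal and express each mutant as a percentage of that gel's wild type. Separately, I'll compare every partner band with the partner-only lane across the repeats. A consistent shift with variant would rule it out as a loading control, whereas random scatter would point to handling. The chart will show each mutant's three values and mean as retained binding, with a line at 100%.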